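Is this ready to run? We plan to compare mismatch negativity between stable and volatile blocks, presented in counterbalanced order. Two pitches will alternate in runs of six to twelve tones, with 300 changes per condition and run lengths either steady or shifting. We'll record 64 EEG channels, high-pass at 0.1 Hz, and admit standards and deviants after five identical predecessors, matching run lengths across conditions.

Fatigue would be most people's concern, but counterbalancing keeps it from favouring either condition.

I paused instead at an eligibility rule placed ahead of a subtle comparison, since throwing observations away can bury a small effect in noise. In randomly drawn oddball sequences, insisting on five predecessors can cut each cell to 50–60 trials and obscure the phase interaction, which is why two is preferable there.

That loss requires short runs, however, and your shortest has six tones. All 300 changes per condition pass the five-tone test, so relaxing it would recover no deviants at all. Keep your labelling as written and start recording.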